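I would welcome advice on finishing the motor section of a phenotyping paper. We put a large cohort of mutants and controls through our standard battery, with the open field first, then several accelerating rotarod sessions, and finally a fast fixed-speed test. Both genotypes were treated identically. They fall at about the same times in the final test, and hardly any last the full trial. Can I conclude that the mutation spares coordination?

Not yet, because your battery trained the mice before the final test. A few accelerating sessions may let poorly coordinated mutants learn enough to match controls at every speed. Identical treatment does not ensure identical benefit, and neither a large cohort nor room below the cutoff protects you.

First, write down how many motor trials each mouse had, and when. Plot the early sessions by trial and sex, since pooling can bury a brief deficit.

The most valuable step is to run the fixed-speed test on littermates of the same age that have never been on a rod. If you have none, give your cohort a difficult, unfamiliar task, such as a rapidly reversing rod. Repeat the familiar test that week so that ageing cannot pass for unmasking.

Impairment confined to the fresh animals or new task points towards compensation, whereas matching performance there supports your conclusion. Evidence for this masking is limited, so do not assume a deficit exists.

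For now, write: "After accelerating rotarod training, fixed-speed performance showed no detectable genotype difference; compensation through practice remains possible."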